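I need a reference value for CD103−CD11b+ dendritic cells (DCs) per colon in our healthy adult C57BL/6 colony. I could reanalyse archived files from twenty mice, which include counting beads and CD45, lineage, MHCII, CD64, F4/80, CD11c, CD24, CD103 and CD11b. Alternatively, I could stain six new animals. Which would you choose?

Your files can identify cells only by the conventional marker rule. Such rules are validated in a few settings, and in others an unrelated cell may qualify, biasing every sample however many you have. Think of OX40-Cre mice: the line is used to delete genes in T cells, but it acts in epidermis too, and T cells get the blame for the resulting skin disease.

In your archive, the unnoticed cells are colonic macrophages that carry CD11c and CD24 but lack CD64, F4/80, CD88 and CX3CR1. Your reference value would be too high.

Stain the new animals, adding CD14 and CD26. About 30% of the old gate will be CD14+, but it includes true DCs, so neither a CD14 dump nor a flat deduction works. Omit CD14+CD26− macrophages, and total the CD14−CD26+ and CD14+CD26+ DCs for each mouse. If you quote the archived counts, call them "CD64−CD103−CD11b+ mononuclear phagocytes".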